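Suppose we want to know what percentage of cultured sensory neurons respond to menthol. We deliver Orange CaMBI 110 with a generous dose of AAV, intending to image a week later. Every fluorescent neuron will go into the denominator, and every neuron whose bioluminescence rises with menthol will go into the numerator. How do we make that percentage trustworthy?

First, shorten that week. As this indicator accumulates, it clumps into fluorescent spots, and affected neurons become nearly dark in luminescence and stop reporting stimulation. They enter your denominator but cannot reach your numerator, so menthol sensitivity looks falsely rare.

Schedule day 4 after transduction, because clumping may be extensive by day 5. This window is approximate and may differ in your neurons, so examine them at high magnification each day from day 3. Select only diffusely labeled cells, before seeing any responses, and give the excluded fraction alongside your percentage.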